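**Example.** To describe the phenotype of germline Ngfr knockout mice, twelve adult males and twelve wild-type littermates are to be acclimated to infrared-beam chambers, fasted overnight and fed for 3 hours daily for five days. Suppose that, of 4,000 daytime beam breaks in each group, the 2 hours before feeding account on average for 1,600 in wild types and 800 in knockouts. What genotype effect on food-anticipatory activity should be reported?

Infrared-beam chambers register movement each time a mouse interrupts a beam. Mice normally rest through most of the day, but when food is restricted to a regular daytime window, they become active shortly before it arrives. Food-anticipatory activity is measured by expressing beam breaks in this premeal period as a share of the total, which allows for differences in general activity.

In wild types, that share is 1,600/4,000, or 40%. In knockouts, it is 800/4,000, or 20%. Because the daytime totals are equal, the difference reflects when the mice move, and cannot be put down to knockouts simply moving less during the day.

Ngfr influences neuronal survival during development, so one might wonder whether the deficit comes from altered wiring of feeding circuits. That would matter for a claim that the receptor acts in the adult to drive anticipation. Here, the aim is to describe the germline knockout, and any developmental consequences are part of that phenotype. The comparison with wild-type littermates measures it correctly whenever the defect arose.

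The report should state that **adult male germline Ngfr knockouts showed a 50% reduction in food-anticipatory activity relative to wild-type littermates**, with 20% versus 40% of daytime activity falling in the 2 hours before feeding. This is a difference of 20 percentage points, with total daytime activity unchanged. The confidence interval should be calculated from the individual values of the twelve mice per genotype.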